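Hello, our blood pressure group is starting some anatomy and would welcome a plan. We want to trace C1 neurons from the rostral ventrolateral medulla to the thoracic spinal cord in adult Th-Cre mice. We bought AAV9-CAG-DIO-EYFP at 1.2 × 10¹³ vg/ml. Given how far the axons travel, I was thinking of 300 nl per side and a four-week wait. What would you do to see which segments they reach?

I would cut the dose before anything else. In this part of the medulla, AAV has been reported to produce sudden toxicity two to three weeks after injection, even when recovery looked normal. Your plan delivers 3.6 × 10⁹ vg per side and requires the mice to live beyond that window.

Make a tenfold dilution in chilled sterile PBS, for 1.2 × 10¹² vg/ml. Start unilaterally with 50 nl at each of three rostrocaudal levels, fitting the spacing to the C1 column and leaving the pipette in place for five minutes each time. Multiplying titer by 150 nl by 10⁻⁶ gives 1.8 × 10⁸ vg.

Doses around this size can label axons running from the neighboring nucleus ambiguus to the heart. For C1 they are only a starting point, and nobody has defined a safe limit. Keep a few animals for the full four weeks, assessing breathing, weight and activity daily under agreed humane endpoints, and go lower if they decline.

Then verify expression in TH-positive cells and stain cord sections with an anti-GFP antibody. Optimize that staining before considering more vector.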